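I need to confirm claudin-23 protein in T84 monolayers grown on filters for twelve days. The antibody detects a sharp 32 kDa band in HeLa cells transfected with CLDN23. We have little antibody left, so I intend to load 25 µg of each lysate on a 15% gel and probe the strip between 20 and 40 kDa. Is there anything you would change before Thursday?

Keep the membrane whole. Endogenous claudin-23 in T84 cells can run near 130 kDa, probably as an SDS-stable oligomer, so your strip could be blank with the protein present. The HeLa lane only marks the monomer.

Use a gradient gel and a transfer covering 15 to 250 kDa, and image everything. Load equally mature T84 cultures carrying a non-silencing shRNA or one of two independent CLDN23 shRNAs. Accept whichever bands fall with both knockdowns. The evidence for 130 kDa is narrow, so let those lanes settle the position under your conditions.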